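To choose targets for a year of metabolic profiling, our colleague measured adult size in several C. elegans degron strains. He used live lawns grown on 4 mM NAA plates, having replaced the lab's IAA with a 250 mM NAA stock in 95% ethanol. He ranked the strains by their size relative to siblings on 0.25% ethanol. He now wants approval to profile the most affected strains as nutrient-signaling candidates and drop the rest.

This ranking cannot yet support either decision. Moving to NAA does not ensure equal feeding, because at 4 mM both it and IAA, delivered in ethanol, can give poorer lawns than aqueous K-NAA, the potassium salt. His leading strains might be those most sensitive to scarce food, and their profiles might describe underfeeding. Ethanol is another difference, since 95% × 4/250 gives 1.52%, about six times his control.

Dropping the others is also premature. A defect can be strong on one auxin and mild on another, and neither K-NAA nor IAA is dependably superior.

He should remeasure size on both, beginning at 1 mM and confirming depletion. K-NAA needs plain controls, IAA needs ethanol matched to its dose, and both need untagged worms. Since the size of the lawn effect is unknown, he should compare identically seeded plates first and give equal amounts of concentrated bacteria if they differ. He can then advance targets whose effects depend on the tag and persist with comparable food, keeping those with conflicting results under consideration.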